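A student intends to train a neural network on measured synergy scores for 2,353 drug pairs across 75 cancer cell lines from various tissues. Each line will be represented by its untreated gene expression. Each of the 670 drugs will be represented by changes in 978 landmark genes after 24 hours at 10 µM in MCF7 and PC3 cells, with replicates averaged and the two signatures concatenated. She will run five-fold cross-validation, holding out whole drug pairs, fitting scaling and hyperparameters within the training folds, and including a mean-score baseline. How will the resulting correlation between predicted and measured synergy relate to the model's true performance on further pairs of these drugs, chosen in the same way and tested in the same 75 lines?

Let's follow a drug from the dish to the final correlation. It first becomes an expression change at one dose and time in MCF7 and PC3. We leave behind effects on targets those cells lack, along with slower responses and anything the landmark genes miss. Might accuracy then depend on which reference line we chose, or on having both? It might, but she will use exactly the same signatures for future pairs. Whatever information is lost lowers cross-validated and future performance alike. It would matter for new drugs lacking those signatures, which she isn't asking about.

Next, the signatures join a cell line's baseline expression and a measured synergy score, and that record enters a fold. Could the answer slip into training? Holding out whole pairs keeps all of a pair's cell lines together, along with both drug orders if she uses them. Scaling and tuning also stay inside the training folds. The individual drugs and lines do recur, with each drug appearing in about seven pairs on average, so the network can learn their general tendencies. But those tendencies will be equally available for further pairs of these drugs in these lines.

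Finally, predictions are pooled into a correlation, and we lose the distinction between recognising generally synergistic drugs or lines and predicting a specific interaction. That limits what the number says about mechanism or ranking within one line, but it doesn't bias the estimate of the same pooled correlation on new pairs.

We should therefore expect the cross-validated correlation to be a fair estimate of true performance on further pairs chosen in the same way. It will probably be slightly pessimistic for a final model trained on everything, because each fold trains on only about 1,880 pairs and some rare drugs lose their training examples. Her design fits the question as it stands.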